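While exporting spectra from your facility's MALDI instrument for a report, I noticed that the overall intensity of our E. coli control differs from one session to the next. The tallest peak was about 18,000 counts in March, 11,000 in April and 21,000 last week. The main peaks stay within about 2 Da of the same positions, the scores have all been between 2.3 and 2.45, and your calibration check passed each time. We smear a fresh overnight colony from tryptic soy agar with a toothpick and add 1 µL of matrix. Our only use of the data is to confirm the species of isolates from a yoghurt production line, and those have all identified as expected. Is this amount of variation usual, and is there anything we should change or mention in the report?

Yes, that variation is entirely usual, and you don't need to change anything. A twofold difference in peak height is expected with toothpick smears, because the amount of cells, the matrix crystals and the laser's sampling of the spot all vary. Identification depends mainly on peak positions and the overall pattern, so absolute counts matter very little.

The results that do matter are all good:

1. Your control scores of 2.3 to 2.45 are comfortably above the usual species threshold of 2.0.
2. Peak positions within about 2 Da are normal for this type of measurement, and calibration passed each time.
3. The intensity went down and back up, with no sign of a steady decline.

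The report doesn't need to discuss intensity. You could simply write: "Isolates were identified by MALDI-TOF mass spectrometry using direct colony transfer. Calibration passed in every session, and the E. coli control was correctly identified with scores of 2.30 to 2.45." Add the software and library versions for traceability. If you show spectra together, scale each to its tallest peak and label the axis as relative intensity, so readers don't mistake the height differences for something biological.

Do let us know if the control ever starts scoring near or below 2.0, or repeatedly gives no peaks. Otherwise, carry on as you are.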